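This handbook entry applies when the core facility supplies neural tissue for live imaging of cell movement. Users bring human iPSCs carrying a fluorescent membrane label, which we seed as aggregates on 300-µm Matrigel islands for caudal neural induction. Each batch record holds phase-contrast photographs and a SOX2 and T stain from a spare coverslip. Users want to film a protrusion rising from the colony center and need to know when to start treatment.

Most people would first let every circle fill, then approve the batch by its stain. However, filled circles mostly produce domes, which usually have the expected SOX2 center and T rim too.

1. Feed the morning after seeding and inspect that afternoon, so that you catch the islands before they close.
2. Begin when most islands are at least roughly half occupied, with uncovered Matrigel remaining. This is the decisive step, because such colonies usually protrude. If they have filled, seed again more lightly.
3. Give 10 µM SB431542 and 3 µM CHIR99021 in fresh medium daily for three days. Book the microscope for days two and three, since center and edge segregate first and upward growth follows.
4. Approve batches from confocal side views, because markers do not establish shape. Look for a localized rise on a flat base, and record colony-wide bulges as domes.
5. For each new line, compare day-three protrusion frequency and height after starting near 50%, 70%, 90% and 100% coverage. The optimum is unsettled, and this guidance rests mainly on qualitative experience with one line.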